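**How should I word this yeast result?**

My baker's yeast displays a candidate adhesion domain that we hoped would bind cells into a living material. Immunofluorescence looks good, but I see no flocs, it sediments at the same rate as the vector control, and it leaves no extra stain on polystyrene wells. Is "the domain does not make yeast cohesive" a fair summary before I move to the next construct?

First spin both strains down and time how quickly their undisturbed pellets disperse. Your assays can miss attachments that form only between packed cells.

Use matched densities, volumes and tubes, keep the supernatant, and never vortex. Roll at 33 rpm and follow OD600 at the top for two hours, in at least three independent experiments. A smaller area under that curve suggests greater cohesion, provided total OD matches after final resuspension.

The supporting evidence is slim and bacterial, so adjust the spin and timing until your control yeast disperses gradually.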